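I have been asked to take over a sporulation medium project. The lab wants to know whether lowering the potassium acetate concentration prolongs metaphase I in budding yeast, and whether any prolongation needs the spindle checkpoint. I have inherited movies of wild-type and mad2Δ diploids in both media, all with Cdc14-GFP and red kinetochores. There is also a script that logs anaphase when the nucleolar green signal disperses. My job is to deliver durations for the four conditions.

The checkpoint control is mad2Δ, and the script depends on Cdc14. That pairing worries me. In meiosis I, mad2Δ and mad1Δ cells often release Cdc14 while their kinetochores are still in one cluster. I could end up recording the end of metaphase before its beginning, then conclude that removing the checkpoint abolished a delay caused by the medium.

I need an endpoint that still tracks anaphase, so I will make Rec8-GFP Mtw1-tdTomato versions of the strains, without Cdc14-GFP. Anaphase I will be the first frame in which bulk Rec8 drops abruptly and stays down. I must not wait for it all to go, because the pericentromeric fraction lasts until meiosis II. Pilot movies of each genotype will let me match a threshold to poleward separation, after which I will freeze a single rule.

I also need two earlier times for each cell. Reclustering of scattered kinetochores gives me prophase exit, and division of that cluster gives me metaphase entry. I will tabulate reclustering to splitting, splitting to Rec8 loss, and their sum. The second interval answers the lab's question. Losing Mad2 stretches the first while compressing the second, so the sum would blur the comparison.

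The inherited movies are still useful. I will plot release time minus splitting time for individual cells and keep the negative values, since dropping them would remove precisely the affected mutants. I cannot convert those release times with a standard correction, because the offset from Rec8 loss is not established. I can estimate it in our strains using splitting as the shared landmark.

Finally, I will ask for mad3Δ. It removes the checkpoint while preserving event order, though it has its own defect in chromosome association with the spindle. If a response to acetate disappears only in mad2Δ, I will not call it checkpoint dependent.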